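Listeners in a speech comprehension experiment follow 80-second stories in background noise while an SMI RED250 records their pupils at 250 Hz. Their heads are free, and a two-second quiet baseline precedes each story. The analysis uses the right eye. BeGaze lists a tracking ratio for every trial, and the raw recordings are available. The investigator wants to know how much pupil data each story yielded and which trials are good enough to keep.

Multiplying a 98% ratio by 80 seconds would credit a trial with 78.4 seconds when over a third of its right pupil data could be missing. The reason lies in how samples are labeled.

A story spans 20,000 samples. For one eye, let V have a positive diameter and no blink label, let B carry a blink label, and let L be otherwise lost. Then V + B + L = 20,000.

SMI's ratio does not penalize blinks, so it behaves roughly like (V + B)/20,000. If B held only real blinks, each a few hundred milliseconds long, the excess would be modest. But the pupil also vanishes when tracking fails, and the blink detector apparently has no maximum duration. Long dropouts can therefore enter B, and no cutoff on the ratio guarantees a minimum V.

It follows that V must be counted. Export timestamps, diameters and event labels for both eyes, and count V in the right eye before interpolation or smoothing, since the eyes can differ.

Measured seconds = V/250.

Coverage = measured seconds/80.

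Next, find each trial's longest blink, and start by excluding trials with one over 5,000 ms. Check coverage as well, because short gaps accumulate.

The baseline enters every corrected value, so it needs a stricter screen. Require at least 200 valid samples of its 500 and no blink over 500 ms.

Blink edges distort diameter, so remove 100 ms on each side, finish cleaning, and recount to get usable seconds. Report the median and minimum measured and usable seconds in retained trials, plus exclusions under each rule.

These thresholds are practical choices resting on limited evidence, so adjust them to your own distributions. Plot coverage against the ratio, and where they disagree, overlay blink labels on both eyes' traces. Long or one-eyed gaps suggest tracking loss.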